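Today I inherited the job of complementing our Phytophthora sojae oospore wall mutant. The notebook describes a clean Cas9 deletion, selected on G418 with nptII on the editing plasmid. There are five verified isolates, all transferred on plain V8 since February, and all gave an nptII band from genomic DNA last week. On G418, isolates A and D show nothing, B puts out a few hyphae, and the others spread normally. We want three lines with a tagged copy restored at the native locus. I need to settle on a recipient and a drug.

My first instinct is to change drugs, because the old nptII might wake up or silence a new copy. But the band only tells me that DNA remains. Once that copy is entirely off, background should be negligible and fresh nptII can still give resistance. What I must avoid is leftover expression. B looks nearly sensitive, yet it could fill my plates with untransformed survivors. That leaves A and D. I would abandon this route if nptII had replaced the wall gene, but ours is a clean deletion.

1. I will keep A and D off drug and retest plugs on 50 μg/ml G418, alongside wild type and a resistant sibling. Any growth disqualifies a candidate.
2. I will run RT-PCR for nptII, using actin to check the cDNA and the sibling as a positive control. Even a faint transcript band rules a candidate out.
3. I will regenerate protoplasts given no plasmid. I need plenty of growth without G418 and no colonies with it. Otherwise I will try the other isolate or passage further, keeping oxathiapiprolin selection as my fallback. Support for marker reuse is narrow, so I cannot skip this or assume wild-type yields per protoplast.
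4. I will put synonymous changes in the donor's original guide sites, in case Cas9 and the guide linger.
5. I will transform with the complementing construct and fresh nptII plasmid, selecting at 50 μg/ml beside another no-plasmid sample.
6. If that sample stays blank, I will purify colonies through single zoospores and genotype them.
7. I will compare the restored transcript with wild type during oospore formation before examining walls. Some loci silence correct insertions whether or not a marker was reused.

The first batch will tell me how many colonies to screen. If a third were correctly edited and half of those expressed, I would need about 3 ÷ (1/3 × 1/2) = 18.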